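An electron microscopist would naturally assume that a nearly empty sample grid means little has assembled. Yet the protein vimentin, given zinc, forms bundles big enough to see by light microscopy. They probably just fail to cling through blotting and washing.

A biochemist likewise trusts an antibody to fetch typical molecules. But one that recognises shape can return a protein's more completely sugar-coated forms, perhaps because the rest are misfolded. The mechanisms may differ, but each time, recovering the sample changes its makeup.

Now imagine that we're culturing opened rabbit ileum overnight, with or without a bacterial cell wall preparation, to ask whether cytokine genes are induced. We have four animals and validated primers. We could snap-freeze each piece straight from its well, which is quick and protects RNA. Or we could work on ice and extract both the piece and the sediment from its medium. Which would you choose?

Notice that the quick route lets adhesion decide what we study, and what adheres needn't be typical. The gut wall is our grid or antibody, and loose villi would be what escapes. In mice, villi shed overnight can contain all the detectable response. If rabbits are similar, we'd freeze beautifully preserved tissue and wrongly call it unresponsive.

That's a suspicion, and the second route tests it. Spin medium and rinses cold, beginning with 500 × g for five minutes. Check for villi under the microscope, and extract pellet and wall separately, looking for induction that the wall lacks. And match pieces within each animal for Peyer's patches, because in mice, villi from patch-bearing pieces can respond more vigorously.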